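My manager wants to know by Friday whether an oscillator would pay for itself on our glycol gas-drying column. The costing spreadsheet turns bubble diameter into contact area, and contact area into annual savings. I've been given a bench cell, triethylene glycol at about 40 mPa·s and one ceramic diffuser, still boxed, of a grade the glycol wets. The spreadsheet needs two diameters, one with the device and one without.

The payback hangs on an honest "without" figure, so I'll capture all of that footage while the diffuser has never been oscillated, then run the device at matching flow. Toggling, or a quick trial of the device beforehand, could knock a quarter or more off my steady diameter for thirty minutes, maybe until I dry the ceramic. That would inflate our existing contact area, and we might reject a worthwhile purchase. I have no firm evidence for glycol, so I'll remeasure steady flow afterward, but only the original baseline goes into the costing.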